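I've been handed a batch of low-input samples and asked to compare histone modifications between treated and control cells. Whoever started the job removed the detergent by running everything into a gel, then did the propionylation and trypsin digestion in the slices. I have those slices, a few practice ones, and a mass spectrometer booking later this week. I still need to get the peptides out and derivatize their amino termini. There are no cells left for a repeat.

What matters most is that these peptides are coming out of a gel. If I copy the solution recipe for phenyl isocyanate (PIC), 1% for an hour, I should expect incomplete labeling. The labeled peaks would shrink, and I could miss rare marks.

Could I just leave the tubes longer? I can't count on that, since the recommended conditions increase both dose and time. Gel carryover might consume reagent, but that idea is untested.

I'll extract with 50% and then neat acetonitrile, skipping formic acid because it hinders the reaction. After concentrating below 3 µl, I'll add water to 9 µl, then 1 µl of 1 M triethylammonium bicarbonate. The crucial addition, made in the hood, is 3 µl of fresh 5% (v/v) PIC in acetonitrile, followed by 90 minutes at 37 °C.

This advice rests on one lab's work, so the practice slices go first. I'll search with PIC variable and compare labeled and unlabeled areas. If plenty stays unlabeled, I'll check pH and freshness before changing anything else.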